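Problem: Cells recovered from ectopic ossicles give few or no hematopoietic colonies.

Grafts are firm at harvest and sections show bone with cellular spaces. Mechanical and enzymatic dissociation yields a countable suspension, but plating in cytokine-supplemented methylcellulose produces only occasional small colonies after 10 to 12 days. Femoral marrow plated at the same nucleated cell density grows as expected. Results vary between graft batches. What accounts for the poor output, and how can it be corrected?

Most likely the suspension contains few progenitors. Cellular spaces may hold fibrous or inflammatory tissue, and true marrow usually needs 6 to 8 weeks or more. Look for sinusoids, megakaryocytes and erythroid islands in existing sections. If they are absent, harvest at 8 to 12 weeks and use early passage cells from a proven batch, or add BMP-2.

If marrow is present, progenitors are probably diluted by stroma or left in the bone. Crush gently in cold PBS with 2% serum, save the released cells, and digest only the fragments in 1 to 2 mg/mL collagenase with DNase for 30 minutes at 37°C. Pool the fractions and plate 20,000 and 100,000 viable CD45-positive cells per dish. Host progenitors need mouse cytokines, even when the stroma is human.

The third possibility is processing damage, which calls for shorter digestion, a new enzyme lot and thorough washing.

To separate these, put femoral marrow through the entire ossicle protocol and stain both preparations for viability, CD45, lineage markers and c-Kit. Poor femoral colonies implicate processing, while scarce lineage-negative, c-Kit-positive cells in ossicles alone indicate low content. If progenitors are present but will not grow, enrich for c-Kit to remove inhibitory cells and debris.

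Report colonies per ossicle, and keep one graft per batch for histology.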